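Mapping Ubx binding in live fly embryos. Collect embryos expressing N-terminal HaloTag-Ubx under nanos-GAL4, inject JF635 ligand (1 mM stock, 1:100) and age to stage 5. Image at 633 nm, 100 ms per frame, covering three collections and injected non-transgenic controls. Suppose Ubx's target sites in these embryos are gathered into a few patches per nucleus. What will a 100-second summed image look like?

Your 100 ms exposure largely sorts molecules by mobility. Free Ubx travels roughly a micrometre or more per frame and blurs, while DNA-bound Ubx stays in a spot. Summing 1,000 frames keeps the photons from both, so free and nonspecifically bound molecules give a haze, and repeatedly occupied sites build up above it.

The tag could matter if it abolished sequence-specific binding. However, it sits at the N terminus, far along the sequence from the homeodomain, with a long flexible region between them. A modest change in transcriptional activation is plausible, but that would not erase the binding pattern.

Movement could also smear the patches, but they would need to travel a distance comparable to their spacing. Stage 5 is a long interphase, and local chromatin motion over 100 seconds is roughly a few tenths of a micrometre. That should soften the patches without merging them, provided you correct any whole-nucleus drift.

Given clustered targets, you should see a few bright, somewhat blurred patches per nucleus over a dimmer nuclear glow, with only those near the focal plane appearing sharp. Injected non-transgenic embryos should show little nuclear signal, since JF635 is weakly fluorescent until it binds HaloTag.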